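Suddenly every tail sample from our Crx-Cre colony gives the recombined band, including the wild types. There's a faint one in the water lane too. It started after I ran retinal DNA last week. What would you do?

This is almost certainly carryover of PCR product from last week's retinal reactions. Crx-Cre retina contains plenty of the recombined allele, and its short amplicon reamplifies very easily. Germline recombination can't explain a band in water or in true wild types, so hold off on culling or changing breeders based on these results.

I would discard the working primers, water, master mix and open lysis reagents, which is cheaper than finding the culprit. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes and rinse with water. Ethanol won't destroy DNA, and autoclaving isn't reliable for short amplicons. Set up away from the gel area with filter tips, a clean coat and pipettes that have never handled PCR product.

Then run a small test with fresh reagents and about 30 cycles. Include two water blanks, a blank taken through the extraction, an old wild-type lysate and a new biopsy from an unrelated wild type, cut with clean tools. Add diluted retinal DNA last as the positive control, after closing the other tubes.

If only the old lysate and the positive control amplify, the stored preps are contaminated and you need new ear punches. I'd expect that here, since the tails are brighter than the water. A positive extraction blank with clean water points to the lysis reagents or tools. If the water is still positive, suspect the primer stocks or pipettes, so reorder the primers and borrow another lab's bench. Should it persist, move at least one primer outside the old amplicon so that the contaminant can't amplify.

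Once the blanks are clean, retest the breeders. A recombined band that remains in particular mice may be real germline or ectopic deletion, and finding it in Cre-negative offspring confirms transmission.

From then on, keep single-use reagent aliquots, process tails before retinas, and leave one pipette at the gel bench just for loading.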